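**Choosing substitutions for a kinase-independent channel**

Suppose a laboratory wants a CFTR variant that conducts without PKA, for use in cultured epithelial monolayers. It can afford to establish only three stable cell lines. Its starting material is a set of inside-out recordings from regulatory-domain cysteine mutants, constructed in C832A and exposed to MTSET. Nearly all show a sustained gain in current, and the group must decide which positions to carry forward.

Measure how C832A itself responds before ranking any candidate. This parent keeps other native cysteines, and cytoplasmic MTSET enlarges its current about two- to threefold both before and after phosphorylation. The gain before PKA remains after washout. A mutant that reliably triples may therefore never have been labeled at its new cysteine, and a cell line chosen on that basis could waste months. Responsive positions tend to stand well clear, at around ten- to twentyfold.

MTSES cannot provide an opposite-charge control. A concentration of 50 µM inhibits the parent severely and irreversibly, leaving no dependable reference. Use acidic substitutions or a cysteine-free channel shown to tolerate MTSES, validating either choice. These background effects rest on slender evidence, and experience differs between groups, so confirm both in your own preparation.

Put the parent and then each candidate through the same sequence. Collect at least three minutes of baseline in 1 mM ATP. Apply MTSET until the current levels off, beginning at 50 µM and testing whether a higher dose does more. Wash with ATP solution, then add 75 nM PKA and await a steady current. From leak-subtracted values, calculate two ratios:

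F = I(after MTSET)/I(ATP alone)

A = I(after MTSET)/I(after subsequent PKA)

Retain positions whose F is significantly greater than the parent's. Report A alongside it, because A avoids the noisy baseline and approximately cancels general potentiation.

Three checks should precede cell-line construction. First, give MTSET after PKA in separate patches. Parent-like stimulation there favors relief of inhibition, though direct stimulation is still possible. Second, substitute alanine to learn whether the original side chain matters, since an adduct may act on neighboring residues and cysteine may maintain inhibition. Third, imitate the adduct with lysine and look for activity without PKA, remembering that success need not reflect charge. Commit the cell lines to substitutions that are active without reagent.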